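Anyone counting molecules with a nanopore would expect more sample to give more counts. Yet when microcystins, cyclic peptides that contaminate lakes, reach an aerolysin pore at micromolar levels, the current blockades often fail to clear and usable events become scarcer. Possibly their aromatic parts stick, or two enter in succession.

More generally, the amount of a sticky substance supplied can be a poor guide to the amount doing useful work.

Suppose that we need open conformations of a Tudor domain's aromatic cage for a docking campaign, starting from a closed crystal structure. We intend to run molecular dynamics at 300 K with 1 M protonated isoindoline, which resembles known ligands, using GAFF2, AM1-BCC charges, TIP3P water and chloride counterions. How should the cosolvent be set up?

Here too, molecules with greasy faces are crowded together to make encounters frequent. The cage corresponds to the pore, and probe visits to countable events. The mechanisms need not match, but probes occupied with one another visit less often, so the docking set may lack important open states. The nanopore user simply dilutes. We need the crowding to sample openings in short runs, and so remove the association instead.

Net charge does not do that for us. In this model, protonated isoindoline π-stacks enough to prevent even mixing. Run an uncorrected pilot and look for persistent stacks and a strong peak at 3.5–6 Å in the ring-centre radial distribution function. If they appear, hold an uncharged dummy atom at each ring centre, giving dummy pairs a Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol. Zero its terms with every other atom type. Collect docking structures only after the mixing period, once the peak has gone and the distribution levels off near one.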